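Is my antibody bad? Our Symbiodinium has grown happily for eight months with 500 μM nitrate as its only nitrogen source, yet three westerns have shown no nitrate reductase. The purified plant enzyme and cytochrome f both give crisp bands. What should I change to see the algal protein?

Such blanks commonly arise because Symbiodinium growing steadily on nitrate holds very little nitrate reductase. They establish neither antibody failure nor absent assimilation. The protein builds up when starved cells regain nitrate, so move three exponential cultures into nitrogen-free medium for four days. Take a baseline, then add 500 μM nitrate, without ammonium, under about 150 μmol photons/m²/s. Collect cells three and six hours later and extract immediately. Your strain may need different timing. If those lanes also stay empty, examine induction, extraction and antibody recognition.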